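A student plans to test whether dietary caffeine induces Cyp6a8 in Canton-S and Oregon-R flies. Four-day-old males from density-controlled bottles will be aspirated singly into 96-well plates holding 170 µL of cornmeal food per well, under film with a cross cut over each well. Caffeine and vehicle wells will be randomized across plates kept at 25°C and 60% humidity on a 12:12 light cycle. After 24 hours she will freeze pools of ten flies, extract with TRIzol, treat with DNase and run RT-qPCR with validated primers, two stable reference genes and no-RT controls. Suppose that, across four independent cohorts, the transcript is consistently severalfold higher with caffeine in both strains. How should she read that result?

The main question is whether anything besides caffeine differs between the two sets of wells. Cyp6a8 responds to various foreign compounds, so film adhesive, plastic, food preservatives or a solvent could plausibly raise its expression. However, the vehicle flies meet all of these too, and randomization spreads edge drying and shared vapors across both treatments. Those exposures could shift the baseline, but are unlikely to create a consistent severalfold difference. Aspiration avoids anesthesia at loading, and isolation is common to both groups.

The wells themselves seem adequate. Each male has far more food than he can eat in a day, the cut film admits air, and controlled humidity limits drying.

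Caffeine does have other effects, since it tastes bitter and disrupts sleep. Treated flies might eat less or have slightly shifted daily rhythms, either of which can affect detoxification genes. But eating less would also lower the dose, and induction by an ingested compound is a much simpler explanation for a large rise in this transcript. These possibilities bear on how caffeine acts, which she is not claiming to establish.

On the measurement side, residual genomic DNA is covered by DNase and the no-RT controls. Validated primers make amplification of related Cyp6 genes unlikely, and two stable references argue against a normalization artifact. Eye pigment carried through extraction can inhibit the enzymes, but should be similar between treatments within each strain.

She should read the result as it stands: 24 hours on caffeinated food raises Cyp6a8 transcript abundance in adult males of both strains at the dose tested. I am fairly confident that the risk of a handling or assay artifact is low, and she can go ahead as planned.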